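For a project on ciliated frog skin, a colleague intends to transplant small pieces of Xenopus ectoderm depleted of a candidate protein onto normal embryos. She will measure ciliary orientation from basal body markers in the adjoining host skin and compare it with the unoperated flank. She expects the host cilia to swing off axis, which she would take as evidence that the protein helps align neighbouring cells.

Comparing every surviving transplant with unoperated skin is the usual approach, but it changes two things together: the protein and the way the tissue sits after healing.

In Wnt3-depleted Clytia jellyfish embryos with a local Wnt3 source, a protruding graft acts as an aboral pole and turns host cells without any candidate knockdown. Strabismus or Flamingo knockdown instead reverses just the aboral neighbours, and only away from the source. Those patterns cannot be assumed for frogs, but mechanical forces do orient polarity in frog skin, so she has good reason to check.

I would add transplants lacking only the depletion, matched for size, stage and position. Before viewing cilia, she should take cortical actin z-stacks of uncompressed specimens and compare side views with intact skin. She should tally protrusions, rosettes and elongated border cells by treatment, then exclude protruding grafts. Injected mosaics are worth trying if even flush controls disturb alignment.

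I recommend proceeding with flush knockdown grafts against flush control grafts, using embryos as replicates.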